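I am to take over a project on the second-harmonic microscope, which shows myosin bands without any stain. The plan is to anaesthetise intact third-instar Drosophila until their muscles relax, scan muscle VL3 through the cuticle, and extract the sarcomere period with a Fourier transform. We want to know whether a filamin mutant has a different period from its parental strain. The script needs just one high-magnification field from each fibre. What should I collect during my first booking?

One close-up field won't tell me how long the fibre is, and I need that. Relaxed sarcomere length in this muscle group tracks larval size, and I think it highly likely that it does so among third instars. That concerns the animal, so changing the optics won't remove it. A very precise period could still partly reflect how big the mutant grows. Since findings vary from lab to lab, I want my own measurement of the dependence.

I'll add an overview scan showing both attachments of every fibre. The first booking goes to about 20 parental third instars spanning a good range of sizes. Anaesthesia and mounting must be identical, as anything that stretches a larva will increase both of my measurements at once.

Then I'll regress period on fibre length to get a slope, b. Once I have overviews of both strains, the deciding number is:

Possible size contribution = b × (mean mutant fibre length − mean parental fibre length).

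If that is noticeable beside the shift we're looking for, I can restrict both strains to one band of lengths, perhaps 400–500 µm, moving the limits if intact animals require it. That is usable, though I can't say it beats other options. I'll know it has done its job if the strains have similar lengths in the band and the formula now gives something small.

Should the mutation itself turn out to alter fibre length, I'll start instead by modelling period on genotype plus fibre length. I can't count on that correction, and it could subtract a real phenotype if changed sarcomeres are what changed the fibre. Both the raw and adjusted figures would go in the report.

For the main comparison I'll use timed egg lays, in case age is what really matters, and confirm that neither stock carries Tubby, which shortens sarcomeres. I'll also note crawling before anaesthesia, because muscles that contract less develop longer sarcomeres.

I'm booking the control series first, and I will allow for fibre length unless its contribution is convincingly negligible.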